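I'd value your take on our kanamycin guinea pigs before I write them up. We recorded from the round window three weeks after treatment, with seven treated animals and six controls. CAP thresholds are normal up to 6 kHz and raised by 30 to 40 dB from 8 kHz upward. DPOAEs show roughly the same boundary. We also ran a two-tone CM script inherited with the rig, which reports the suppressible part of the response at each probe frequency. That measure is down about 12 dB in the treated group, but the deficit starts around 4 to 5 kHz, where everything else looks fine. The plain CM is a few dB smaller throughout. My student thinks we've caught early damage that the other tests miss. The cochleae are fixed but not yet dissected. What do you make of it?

My bet is that you're seeing the same basal lesion in all your measures. The suppressible CM mainly reflects outer hair cells near the suppressor's place, but your script reports it by probe frequency. It may well put the suppressor about an octave higher, which gives a larger signal because currents at the probe's own peak largely cancel. A 4 to 5 kHz probe would then be testing 8 to 10 kHz, just where your lesion starts. The generally smaller plain CM also fits basal loss.

Your student could be right, since kanamycin damage advances apically and thresholds can miss scattered loss, but these data don't establish it. Check the script's frequency ratio first, replot against suppressor frequency, and see whether the boundaries line up. Loud probes or intense suppressors can also bring in basal cells, even with closely spaced tones. If you recorded several levels, see whether the boundary moves toward 8 kHz at the lowest, and check that the residuals clear the noise floor.

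The cochleae are your best test, especially as this mapping is less certain in kanamycin-treated guinea pigs. Make blinded cytocochleograms with phalloidin to show the bundles, and compare each animal's lesion edge with its physiological boundaries on a guinea pig frequency map. Damage at 4 to 5 kHz would support your student. An intact region, with deficits tracking basal loss, would favour my reading.

I'd replot and dissect before writing, and meanwhile describe the result as reduced suppressible CM, giving the frequencies and levels of both tones.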